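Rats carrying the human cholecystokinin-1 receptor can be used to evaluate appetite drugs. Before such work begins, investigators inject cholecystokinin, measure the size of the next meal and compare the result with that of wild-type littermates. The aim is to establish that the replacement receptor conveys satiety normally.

A strong dose of even the natural hormone can shrink meals equally in both genotypes, because a less sensitive receptor still reaches the full effect when given enough ligand. Instead, titrate in wild-type rats using threefold steps to find the least that reliably reduces intake. Give both genotypes vehicle, this amount and five times as much. Normalize meals to individual baselines and test the genotype-by-dose interaction. A weakness seen only with the smaller amount reveals lost sensitivity. If both amounts act maximally in both genotypes, reduce them before concluding that the receptors are equivalent.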